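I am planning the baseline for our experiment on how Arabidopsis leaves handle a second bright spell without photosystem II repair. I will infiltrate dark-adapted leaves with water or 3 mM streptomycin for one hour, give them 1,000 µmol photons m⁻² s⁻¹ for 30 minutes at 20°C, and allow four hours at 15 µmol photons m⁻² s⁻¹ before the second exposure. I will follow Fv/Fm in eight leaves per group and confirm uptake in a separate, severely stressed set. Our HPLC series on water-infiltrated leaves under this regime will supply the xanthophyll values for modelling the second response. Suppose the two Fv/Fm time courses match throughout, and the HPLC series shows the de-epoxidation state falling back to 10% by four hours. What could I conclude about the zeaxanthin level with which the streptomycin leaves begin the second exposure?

Matching Fv/Fm curves could mean that streptomycin never entered the leaves, although your severely stressed set should make that unlikely. The water treatment accounts for infiltration itself, and eight leaves per group should reveal a substantial difference in photoinhibition. It would be reasonable to read the match as showing that your first exposure created little detectable need for repair.

How much does that tell you about zeaxanthin? Fv/Fm measures the maximum efficiency of photosystem II after dark adaptation. Zeaxanthin can accompany sustained quenching, but much of its effect requires an acidified thylakoid lumen, and that acidity dissipates in darkness. Leaves can therefore recover the same Fv/Fm while retaining quite different amounts of the pigment.

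Your HPLC series measures the pigment directly, but only in leaves that never received the drug. Applying its 10% value to the others assumes that streptomycin leaves both zeaxanthin formation and removal unchanged. Zeaxanthin epoxidase is encoded in the nucleus, so blocking chloroplast translation should not directly stop its synthesis. That does not guarantee its activity, however. Streptomycin is a strongly cationic compound supplied at millimolar concentration, and nothing in your design tests for effects on the enzyme or the conditions it needs during those four hours.

If epoxidation slowed, the treated leaves would begin the second exposure with extra zeaxanthin. They could then develop quenching faster and receive more early protection than your model allows. You might mistake that difference for a consequence of losing repair, or underestimate the damage that repair normally offsets, despite having perfectly matched fluorescence beforehand.

I do not know that retention will occur, but these measurements would leave the streptomycin leaves' starting zeaxanthin undetermined. Add streptomycin and water leaves, treated side by side, to the HPLC sampling at the end of the four-hour recovery, and give the model each group's measured value. That small addition replaces an untested assumption at the point where your second experiment begins.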